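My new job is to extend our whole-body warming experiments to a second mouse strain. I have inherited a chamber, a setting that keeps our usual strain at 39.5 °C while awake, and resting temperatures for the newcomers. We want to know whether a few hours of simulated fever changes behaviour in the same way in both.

Most people would keep the inherited setting, but strains can need air temperatures about 5 °C apart to reach the same body temperature. Even one that rests cooler can overheat.

I will start two or three newcomers about five degrees below our setting and read their temperatures every five minutes until stable. I will add 0.5–1 °C only after a plateau below target, back off near 40 °C, and remove and cool any animal at 40.5 °C or in distress. Each strain gets whichever setting keeps every mouse at 39–40 °C.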